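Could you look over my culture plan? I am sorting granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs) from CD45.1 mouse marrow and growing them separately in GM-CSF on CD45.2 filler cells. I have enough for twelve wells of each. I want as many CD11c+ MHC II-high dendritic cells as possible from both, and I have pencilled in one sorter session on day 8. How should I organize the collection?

Book two sessions, about day 7 for the MDPs and about days 16–21 for the GMPs. MDP-derived dendritic cells (DCs) peak by the end of week one, but GMP-derived DCs peak after week two. Day 8, or even day 10, would miss most of their yield.

Set up for three weeks, with 500–1,000 progenitors and 50,000 filler cells per well. Exchange half the medium for fresh GM-CSF medium every three to four days.

This timing comes from one laboratory, so spend some wells checking it on days 7, 14, 17 and 21. Calculate yield as live cells × CD45.1+ fraction × DC fraction among CD45.1+ cells. Follow that number, since purity can improve while the culture shrinks.

At harvest, pipette gently to recover floating and loosely attached cells, leaving the adherent macrophages. Sort live CD45.1+ CD11c+ MHC II-high cells. Expect the late GMP-derived DCs to be mostly CD32b-positive and the early MDP-derived DCs mostly negative, but confirm that your CD16/32 block does not mask the stain.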